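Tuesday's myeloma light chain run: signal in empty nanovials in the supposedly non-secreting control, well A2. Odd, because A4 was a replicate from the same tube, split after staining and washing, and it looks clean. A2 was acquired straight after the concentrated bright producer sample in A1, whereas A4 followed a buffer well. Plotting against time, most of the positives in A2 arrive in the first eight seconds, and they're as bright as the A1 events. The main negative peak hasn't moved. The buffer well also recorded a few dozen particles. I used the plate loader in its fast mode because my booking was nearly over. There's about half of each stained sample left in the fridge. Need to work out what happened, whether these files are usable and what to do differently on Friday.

This is almost certainly carryover from A1. The positives arrive early, match A1 in brightness and are missing from the replicate that followed buffer. Fast mode typically shortens or skips rinsing, and nanovials readily settle in the probe and tubing. A staining problem or real secretion should have affected both replicates throughout acquisition. A splash from A1 into A2 is less likely, as those events would also be spread over time.

The files are mostly usable. Use A4 as your negative control. For A2, gate out the first 10 to 15 seconds and keep the remainder only if its positive fraction levels off at A4's value. Record the exclusion and apply the same time gate across samples. A1 should be fine, but inspect every well that followed a bright or concentrated one, especially where you are counting rare positives. Check the buffer well's particles too: nanovial scatter with A1 brightness would mean carryover lasts beyond one well.

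For a direct check, rerun some leftover control on a cleaned instrument, then run producer, buffer and control with normal washing. A clean control both times, with any stragglers in the buffer, settles it. Keep the leftovers cold and dark, and don't compare their intensities strictly with Tuesday's, as signal can fade. If the control is positive even when run first, suspect contamination of that leftover and prepare a fresh one.

On Friday, use standard mode with probe rinses and mixing before each well. Run negatives first and bright producers last, dilute the concentrated sample about fivefold, and put two buffer wells after each bright one. Include your usual surfactant, such as 0.05% Pluronic F-127, to reduce sticking. If vials still appear in the second blank, run a cleaning cycle or switch to manual tubes with a backflush between them. Book an extra 15 minutes, and if time runs short, drop replicates before washes, since stained samples can wait.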